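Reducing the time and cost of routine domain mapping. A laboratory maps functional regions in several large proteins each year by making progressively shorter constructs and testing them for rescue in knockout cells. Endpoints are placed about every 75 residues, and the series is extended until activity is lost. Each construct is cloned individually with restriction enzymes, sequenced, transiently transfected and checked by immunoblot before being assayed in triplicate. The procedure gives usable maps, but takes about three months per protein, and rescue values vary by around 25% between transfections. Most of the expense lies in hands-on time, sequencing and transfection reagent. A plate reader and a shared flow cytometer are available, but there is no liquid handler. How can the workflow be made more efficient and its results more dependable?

The biggest gain would come from replacing the sequential 75-residue walk with two parallel rounds of designed constructs. Use AlphaFold and conservation to place six to eight endpoints between domains, then refine only the intervals where activity changes. Don't stop at the first inactive construct: a partial domain can disable a protein that looks normal on a blot, and activity sometimes returns once the whole domain is gone. Before calling a region required, remove all of it, trying two or three nearby endpoints. Include deletions from both ends, and confirm the result with an internal deletion or alanine substitutions.

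Clone each round together by Gibson or Golden Gate assembly into one fluorescently tagged vector, checking first that tagged full length rescues. Screen by colony PCR and send one clone per construct for whole-plasmid sequencing.

The 25% scatter probably comes mostly from transfection efficiency. If rescue can be read by flow cytometry, compare cells within the same expression window. Otherwise, normalize on the plate reader to a cotransfected reporter. Use 96-well plates, master mixes and a multichannel pipette to save reagent and time, with full-length and empty-vector controls on every plate. Three independent days are worth more than triplicate wells on one day. Reserve immunoblots for inactive constructs and those defining the boundary.

If variation remains high or rescue takes many days, use low-copy lentiviral pools or a landing-pad line. Pilot the workflow on an already mapped protein; four to six weeks per map is a reasonable target.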